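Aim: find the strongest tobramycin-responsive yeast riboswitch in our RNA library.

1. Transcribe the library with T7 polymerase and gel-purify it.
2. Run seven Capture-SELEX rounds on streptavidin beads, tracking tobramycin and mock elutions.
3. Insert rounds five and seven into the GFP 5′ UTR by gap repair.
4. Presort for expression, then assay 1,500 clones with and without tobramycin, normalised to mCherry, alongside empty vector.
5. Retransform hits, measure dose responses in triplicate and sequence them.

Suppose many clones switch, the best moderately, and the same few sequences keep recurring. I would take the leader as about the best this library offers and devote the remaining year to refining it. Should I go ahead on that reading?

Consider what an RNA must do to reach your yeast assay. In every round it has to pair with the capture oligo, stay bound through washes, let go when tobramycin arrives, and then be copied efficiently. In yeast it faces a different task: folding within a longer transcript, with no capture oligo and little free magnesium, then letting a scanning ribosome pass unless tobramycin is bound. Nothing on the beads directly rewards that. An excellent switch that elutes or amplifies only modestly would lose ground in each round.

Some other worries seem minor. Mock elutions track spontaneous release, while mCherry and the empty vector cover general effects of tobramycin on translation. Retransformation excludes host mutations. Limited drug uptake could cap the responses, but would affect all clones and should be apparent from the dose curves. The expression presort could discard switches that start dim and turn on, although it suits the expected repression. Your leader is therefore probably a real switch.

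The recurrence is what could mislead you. Every clone has passed the same entry test, so which RNAs fail it? Those whose docking sequence is tied up in their own structure cannot pair well with the capture oligo, and they leave in the washes however well they would regulate. Nothing says the strongest switch must leave that stretch exposed. All your capture pools share this blind spot, so searching them harder would probably return the same families. You need a selection that does not require docking.

Do not commit the year on that reading yet. Take the starting library through about ten rounds on tobramycin-coupled resin, eluting with free drug, and keep this arm separate. Many binders will not switch, so assay several hundred clones from its late rounds and judge the best individuals rather than the median. Your leader may still win, but refine whichever is strongest after that comparison.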